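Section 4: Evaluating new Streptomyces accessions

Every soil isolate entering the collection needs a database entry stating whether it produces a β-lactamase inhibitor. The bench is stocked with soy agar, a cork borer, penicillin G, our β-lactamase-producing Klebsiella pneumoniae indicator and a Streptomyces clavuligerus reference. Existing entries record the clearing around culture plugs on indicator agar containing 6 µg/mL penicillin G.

Test at 0, 6 and 60 µg/mL penicillin G before entering any negative, and recheck older negatives. The low dose can overlook weak producers, however large the reference zone.

1. Cut plugs on days 7–8, and earlier and later if possible, because production can be transient.
2. Add 0, 10 or 100 µL of 60 mg/mL stock per 100 mL of indicator agar. Extra penicillin probably overwhelms partly inhibited enzyme that would otherwise protect the lawn.
3. Require confluent growth and no clearing around sterile plugs, so that zones are interpretable. Because 60 is a thinly tested starting value, titrate down to the highest dose giving even growth if necessary.
4. Read the plates together. Penicillin-dependent clearing marks a candidate, probably weaker or scarcer if seen only at 60. Clearing without penicillin reveals an antibiotic, which could conceal an inhibitor.
5. Check methanol extracts for inhibition of nitrocefin hydrolysis against a solvent control, since zones are indirect evidence.
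6. Enter blanks as "not detected," with medium, age and doses, because other conditions may reveal activity.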